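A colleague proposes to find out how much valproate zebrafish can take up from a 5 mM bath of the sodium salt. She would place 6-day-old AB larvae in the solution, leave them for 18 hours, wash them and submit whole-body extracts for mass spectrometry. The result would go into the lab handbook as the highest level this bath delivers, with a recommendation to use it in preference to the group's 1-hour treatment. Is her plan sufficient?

No, because it assumes that the level climbs and then stays up. At this dose and age, AB larvae contain a few percent of the bath concentration after 1 hour, but only about a third as much after 18. Her supposed maximum would be the lower value.

Not every lab gets this pattern, so she should measure both durations, using three pools of six larvae each, identically washed and harvested at the same age. She should also test the drug's effect at both times. The handbook should then list both levels and recommend the soak that measures higher.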